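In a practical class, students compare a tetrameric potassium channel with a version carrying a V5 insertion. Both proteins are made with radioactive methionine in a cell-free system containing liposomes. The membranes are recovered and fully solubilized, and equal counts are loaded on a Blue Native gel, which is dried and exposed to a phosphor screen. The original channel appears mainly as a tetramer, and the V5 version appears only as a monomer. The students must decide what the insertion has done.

How do these bands arise? Radioactive decay within the subunits produces the signal, whichever surfaces are exposed.

When would a missing tetramer need two antibodies and a functional assay? It would on a native immunoblot, where polyclonal and anti-tag antibodies can each miss an assembled channel despite recognizing smaller forms. This experiment uses no antibody, so that concern is absent.

What should the students conclude? They can compare the lanes as usual and report that the insertion reduces tetramer assembly or stability under the conditions used.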